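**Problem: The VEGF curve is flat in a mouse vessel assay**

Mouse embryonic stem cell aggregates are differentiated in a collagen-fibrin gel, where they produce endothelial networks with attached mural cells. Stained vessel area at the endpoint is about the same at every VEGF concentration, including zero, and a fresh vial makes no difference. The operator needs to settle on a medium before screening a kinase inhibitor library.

Screen every inhibitor in both basal medium and medium containing 50 ng/mL VEGF plus 20 ng/mL FGF2. Such cultures probably supply their own factors, so supplements change the route to a network more than its final area. A compound can eliminate vessels in one medium and spare them in the other. Put both conditions on each plate, compare treatments with vehicle in the same medium, and accept hits from either. The evidence comes from one cell line, so first check that supplements increase early outward sprouting in your mouse aggregates.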